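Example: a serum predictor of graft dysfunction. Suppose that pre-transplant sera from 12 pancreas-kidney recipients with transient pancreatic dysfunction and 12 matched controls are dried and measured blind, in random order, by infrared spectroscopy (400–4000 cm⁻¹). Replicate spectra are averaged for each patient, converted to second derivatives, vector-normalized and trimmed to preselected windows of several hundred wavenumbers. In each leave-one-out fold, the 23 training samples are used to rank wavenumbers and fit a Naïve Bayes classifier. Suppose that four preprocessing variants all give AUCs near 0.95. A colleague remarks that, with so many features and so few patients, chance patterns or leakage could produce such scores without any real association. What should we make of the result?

Your colleague's two explanations can be checked against the steps you describe. Leakage requires the held-out patient to influence the model that scores them. Averaging replicates keeps each patient on one side of the split, derivatives and vector normalization use only that patient's spectrum, and ranking is repeated within each training set. The remaining opening is the choice of windows or number of features. Choosing those after inspecting group differences could inflate the score considerably, but I take preselected to mean fixed beforehand, in which case I see no leak.

Chance patterns will certainly appear among hundreds of wavenumbers in 23 samples, but they will not usually predict the omitted patient. With 12 per group and no association, a fixed score has an AUC centred on 0.5 with a standard deviation of about 0.12. Overlapping training sets and feature selection widen that, perhaps to roughly 0.15 to 0.2, so a lucky 0.7 would be unremarkable, whereas 0.95 remains far into the tail. The four variants share the same patients and are not independent confirmations, but their agreement shows that you have not picked one fortunate preprocessing recipe. Permuting labels within matched pairs and rerunning the whole pipeline would put a number on this.

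A measurement artefact would need to track outcome almost perfectly, which is implausible with blind acquisition in random order. Differences in collection or storage would survive that precaution, but nothing described suggests them, and the sera were drawn before the outcome occurred.

I would read this as good preliminary evidence of a real association between pre-transplant serum spectra and later dysfunction in this cohort. Neither feature count nor leakage is a likely explanation. The 0.95 is imprecise and may well fall in unselected recipients, and it does not identify a causal molecule, so the next step is to freeze the pipeline and test it in an independent cohort.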